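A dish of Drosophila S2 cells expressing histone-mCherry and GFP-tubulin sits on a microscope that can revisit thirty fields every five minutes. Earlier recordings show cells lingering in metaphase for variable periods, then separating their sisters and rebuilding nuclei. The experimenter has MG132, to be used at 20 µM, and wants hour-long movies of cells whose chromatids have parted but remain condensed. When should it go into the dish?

Each movie reflects two losses caused by the proteasome. Securin destruction permits separation at time T, and continued cyclin B destruction commits the cell to exit a short interval, d, later.

Suppose drug added at time A becomes effective after a lag, L. Anaphase arrest requires inhibition to fall between those events:

T < A + L < T + d.

Rearranging gives the useful lead times:

L − d < T − A < L.

Shorter leads allow exit, and longer ones prevent separation. Dosing at onset makes T − A zero, so it works only if L is shorter than d. Human U2OS and RPE1 cells meet that condition. S2 cells do not, needing leads of roughly 30–60 minutes.

Since T cannot be predicted that early, let many cells sample it. Mark metaphases, image once, add the drug and leave it in. Follow every field for at least an hour, retain cells separating 30–60 minutes after addition, and film each for another hour. Evidence for this window is limited, so check it by plotting outcome against T − A.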